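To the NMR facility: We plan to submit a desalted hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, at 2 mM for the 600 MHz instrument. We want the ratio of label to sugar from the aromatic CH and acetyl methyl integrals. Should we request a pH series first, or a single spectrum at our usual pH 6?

You are carrying a condition from the parent sugar over to a derivative, which can go wrong when the measurement depends on a property that differs between them. With this compound, NH exchange is such a property. Restraints from both the aniline NH and the opened GlcNAc amide are reportedly best at pH 9.4, where generic rates predict no amide. For that job, we would screen widely and check shifts against pH 6.

Your integrals, though, come entirely from carbon-bound protons that don't exchange under these conditions. The aniline NH could vanish altogether without changing the ratio. Request the single spectrum at pH 6, and we will record it fully relaxed and compare the four aromatic protons with the six acetyl protons.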